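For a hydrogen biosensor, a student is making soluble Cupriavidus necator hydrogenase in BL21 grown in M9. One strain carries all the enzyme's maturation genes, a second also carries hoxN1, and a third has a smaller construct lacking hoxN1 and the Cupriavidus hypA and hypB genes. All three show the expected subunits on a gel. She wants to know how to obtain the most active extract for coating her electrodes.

**1. Why not give every strain plenty of nickel and pick the winner?**

Although BL21 takes up nickel poorly, a generous dose can handicap the best strain. Minimum demand in µM is yield in mg/L divided by mass in kDa, or only 0.05 µM for 10 mg/L of a 200 kDa complex. Uptake is incomplete, but with HypA and HypB, 1 µM suffices in M9 autoinduction even without a transporter. Going to 25–100 µM brings no benefit, and with the permease HoxN1 it reduces both growth and activity. At low nickel, HoxN1 gives two to three times the activity, a gain that extra metal cannot reproduce. Higher doses help the strain lacking HypA and HypB, but only partly.

**2. How should she choose the dose?**

She should test each candidate strain at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate, track growth, and adopt the least nickel that maximizes specific activity. This check matters most, because support for any single value is limited and experience differs among laboratories. The same organism's regulatory hydrogenase, under IPTG induction, can improve up to 100 µM even with a transporter. The difference remains unexplained.

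**3. How should she grow and assay the cultures?**

IPTG may yield inactive soluble enzyme, so she should autoinduce in M9 containing 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Growth takes 36–40 hours at 22–25°C. She should sample several times, since a few extra hours can cost most of the activity.

After lysis under argon with 50 mM succinate, she measures H2-driven NAD+ reduction with 5 µM NADH to eliminate the activation lag. She calculates U/mg as (ΔA340/min × assay volume in mL)/(6.22 × path in cm × mg protein). Values far below 2–3 without HoxN1, or 4–7 with it, call for rechecking nickel, induction, harvest and lysis.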